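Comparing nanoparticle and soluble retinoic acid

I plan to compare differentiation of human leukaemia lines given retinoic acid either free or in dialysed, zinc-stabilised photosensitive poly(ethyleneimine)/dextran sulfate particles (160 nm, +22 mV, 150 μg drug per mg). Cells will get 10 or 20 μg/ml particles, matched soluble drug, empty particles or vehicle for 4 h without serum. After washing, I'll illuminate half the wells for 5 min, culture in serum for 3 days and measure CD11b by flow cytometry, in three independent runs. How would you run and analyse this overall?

The detail that stands out is the +22 mV surface on poly(ethyleneimine) particles given without serum, since polycations can damage membranes. To confuse this comparison, that injury would have to raise CD11b and be mistaken for a drug effect. Here the polymer is largely complexed with dextran sulfate, the doses are modest, and exposure ends after four hours. More decisively, your empty particles receive the same incubation and illumination, so any carrier effect is measured directly. The design is sound as it stands.

Your particle doses supply 1.5 and 3 μg/ml retinoic acid, or about 5 and 10 μM, so use those for the soluble arms. Match solvent across wells, handle the drug in dim light, wash identically, and keep dark wells on a separate plate. Seed sparsely enough for three days of growth. At harvest, block Fc receptors, stain for CD11b with a viability dye, and collect about 10,000 live single cells, using one positivity gate per line and run.

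Report percentage positive and median fluorescence alongside viability. Average replicate wells so that each independent run counts once, then analyse each line by treatment, dose and light, with run as a block. Compare loaded particles with empty ones, and soluble drug with vehicle, and report the difference between those gains with a confidence interval. A larger light-induced gain with loaded particles than with empty ones indicates triggered drug release.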